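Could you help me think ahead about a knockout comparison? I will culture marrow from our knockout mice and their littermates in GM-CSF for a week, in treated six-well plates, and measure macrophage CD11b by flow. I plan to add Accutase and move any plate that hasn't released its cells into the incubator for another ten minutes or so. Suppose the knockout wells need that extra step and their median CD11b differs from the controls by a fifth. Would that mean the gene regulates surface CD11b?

The detail that matters is that only the knockout wells would get the incubator step. In these macrophages on treated plastic, a warmer, longer Accutase digestion itself shifts CD11b intensity somewhat. Your supposed difference could therefore come from the gene, the harvest or both.

Give both genotypes exactly 10 minutes of Accutase, all at room temperature, and gently scrape off whatever remains. Don't extend or warm the digestion for stubborn wells. In ordinary GM-CSF cultures, this gives CD11b comparable to an EDTA harvest.

Plate extra replicate wells of each genotype, and harvest those with EDTA for 15 minutes on ice, followed by scraping. Record yield and viability for both methods, expecting only about 70% live cells with EDTA. Stain everything together and compare within matched live-cell gates. Do this for every marker you quantify, because F4/80 still differs moderately between these harvests.

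If the genotype difference exceeds replicate variation and holds with both harvests, report it as a CD11b phenotype. If it appears with only one, report it as dependent on the harvest.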